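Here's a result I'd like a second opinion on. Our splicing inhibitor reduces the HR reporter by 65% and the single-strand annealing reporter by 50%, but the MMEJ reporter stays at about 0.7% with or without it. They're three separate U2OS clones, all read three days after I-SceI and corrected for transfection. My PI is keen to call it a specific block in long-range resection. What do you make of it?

The pattern fits a long-range resection defect, since HR and SSA need extensive resection and MMEJ needs very little, but I wouldn't call it specific yet.

The claim rests on the MMEJ result, which is your weakest measurement. A value of 0.7% is normal, but it needs to sit well above the no-I-SceI background in treated cells too. A drug can occasionally raise that background, and an extra 0.4 percentage points would hide a drop like your other two. Separate clones can also differ in drug sensitivity. Collect at least 500 green events per sample and confirm that POLQ knockdown or inhibition lowers the signal.

For HR and SSA, my first bet is that the inhibitor depletes several repair proteins. BRCA1 and other long repair transcripts are sensitive to splicing inhibition, and BRCA1 loss alone lowers both. Fewer cells in S/G2, or poorer I-SceI or GFP expression, could also contribute.

I'd work through these in order:

- Give each clone drug or vehicle for three days, with and without I-SceI. If background rises appreciably, the result is confounded and subtraction is only approximate. Remeasure with a pre-cut, non-replicating reporter plasmid, normalised to intact plasmid under each treatment, though this won't prove what happens at chromosomal breaks.
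- Run EdU and DNA content profiles in all three clones. If S phase shrinks, reduce the dose or exposure.
- Blot for BRCA1, CtIP, EXO1, BLM, DNA2, RAD51 and I-SceI. Common I-SceI vectors and reporters contain an intron, so your transfection marker may miss an expression defect. Treating previously repaired, green cells will test for effects on GFP itself.
- Measure resection directly by qPCR in ER-AsiSI U2OS cells, about four hours after induction, at roughly 0.3, 1.6 and 3.5 kb from the break, normalised to cutting. Use CtIP knockdown as the initiation control and combined EXO1 and DNA2 knockdown as the long-range control.

Your PI's model predicts relatively preserved resection near the break and a steep loss further out. Loss at every distance points to initiation, while normal resection points downstream or to a reporter artefact. Without AsiSI cells, RPA or native BrdU staining in S/G2 cells is a useful fallback, though it won't cleanly separate the two stages.

If background is unchanged, I'd write that the inhibitor “reduces HR and SSA reporter activity without a detectable change in MMEJ.”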